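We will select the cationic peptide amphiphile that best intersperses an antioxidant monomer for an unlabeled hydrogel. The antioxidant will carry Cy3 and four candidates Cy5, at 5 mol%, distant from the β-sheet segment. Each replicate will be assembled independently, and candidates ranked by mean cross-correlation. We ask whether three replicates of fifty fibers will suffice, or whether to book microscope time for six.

Reviewers often fear that fibers from one tube are being counted as replicates, but your independent assemblies answer that.

My concern is that every replicate uses the same chemically altered proxies. An added group can change a molecule's associations, and repetition faithfully reproduces the change. In binding assays, a dye can make a soluble peptide insoluble even when placed away from its binding motif, for reasons unknown. Your dyes probably shift each candidate's assembly differently, in a direction nobody can predict. Six replicates could simply make you more confident in the wrong gel.

Exchanging Cy3 and Cy5 between such monomers can alter the mean and distribution of cross-correlation, even with your loading and placement. Spend the extra sessions on the reverse assignment, which means ten conjugates and eight co-assemblies per replicate. Don't average the assignments, and abandon the image ranking if swapping reorders candidates or rivals their differences.

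Also schedule unlabeled measurements. Test circular dichroism across compositions for departures from additivity, and follow each monomer's exchange by mass spectrometry from minutes to days after 100-fold dilution into D2O. Select the candidate on agreement between those two.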